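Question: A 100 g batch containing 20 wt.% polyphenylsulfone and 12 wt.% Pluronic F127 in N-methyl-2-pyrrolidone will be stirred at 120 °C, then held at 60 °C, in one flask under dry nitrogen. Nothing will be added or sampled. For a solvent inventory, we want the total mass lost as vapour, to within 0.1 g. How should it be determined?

Model answer: Absorbed moisture could mask a loss, but the dry nitrogen excludes it.

The plan keeps a polymer blend hot, and heating makes some blends separate, so that a portion no longer represents the whole. This composition is two-phase from 20 °C to about 200 °C. Anyone wanting a clear casting solution would have to chill it to about −16 °C and return it only to room temperature.

For separation to mislead, however, the result must depend on how the components are distributed. Here the quantity wanted is the change in mass of the entire batch, and the flask weighs the same whether its contents are clear, cloudy or layered.

Ordinary weighing by difference is sufficient. Weigh the charged flask, with stopper and stirrer bar, to 0.01 g. Run the heated steps, let it cool, wipe the outside, and reweigh with the same fittings. Report the difference.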